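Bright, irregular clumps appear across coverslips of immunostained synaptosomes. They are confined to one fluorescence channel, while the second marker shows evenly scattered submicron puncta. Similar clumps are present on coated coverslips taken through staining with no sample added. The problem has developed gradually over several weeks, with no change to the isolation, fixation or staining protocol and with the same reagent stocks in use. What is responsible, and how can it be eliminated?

The likeliest cause is aggregated fluorescent secondary antibody in the affected channel. Clumps on sample-free coverslips exclude the synaptosomes, and gradual onset in one channel fits a stock deteriorating with age or repeated freezing and thawing. An aggregated primary is the next candidate.

To distinguish them, stain two coated, blocked blanks, one with the secondary alone and one with both antibodies. Clumps with the secondary alone confirm it as the source, whereas clumps only with both implicate the primary. If the primary is directly conjugated, that conjugate is the suspect.

Spin the offending stock at 15,000 to 20,000 g for 10 to 15 minutes at 4°C and pipette only from the top. Dilute it in fresh, filtered blocking buffer and, if necessary, pass the working solution through a low-binding 0.22 µm filter. Keep coverslips wet throughout, and confirm that a blank is clean before using more sample.

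If clumps persist or specific staining weakens, replace the vial. Replacement is the better choice for quantitative work anyway, since removing aggregates lowers the antibody concentration. Store the new stock in the dark, in single-use aliquots or in 50% glycerol at −20°C if the supplier permits, and spin before each use. Recheck recent counts from that channel, because small aggregates can pass for synaptic puncta.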